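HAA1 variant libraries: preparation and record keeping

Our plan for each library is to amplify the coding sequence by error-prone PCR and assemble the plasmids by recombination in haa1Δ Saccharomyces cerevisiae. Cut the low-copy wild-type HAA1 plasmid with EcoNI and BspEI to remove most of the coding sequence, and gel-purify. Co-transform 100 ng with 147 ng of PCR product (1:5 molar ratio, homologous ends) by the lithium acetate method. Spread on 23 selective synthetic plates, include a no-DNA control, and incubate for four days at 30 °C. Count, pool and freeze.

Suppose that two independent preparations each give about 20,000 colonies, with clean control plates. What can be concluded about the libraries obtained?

Gap repair relies on efficient homologous recombination, matching fragment ends and a vector that rarely survives without an insert. These conditions fit this material well. S. cerevisiae is the organism in which the method was established, the PCR product has homologous ends, and deletion of chromosomal HAA1 removes the template that could otherwise restore the wild-type coding sequence.

The main risk is vector background, which a no-DNA control cannot reveal. Clean plates show that selection works, but uncut plasmid or reclosed backbone would also give colonies. To change the interpretation, these would have to supply thousands of the 20,000. That is unlikely after double digestion and gel purification: removing most of a roughly 2 kb gene gives a resolvable size difference, and yeast joins incompatible ends much less efficiently than it recombines with a fivefold excess of homologous insert. A rough expectation is a background of a few percent or less, although a poor digest could raise it.

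A second risk is equating colonies with distinct variants. Some inserts will be unmutated, some will share mutations from early PCR cycles, and some will encode inactive proteins. Mutations near the fragment ends may also be lost during recombination. This matters for any claim of complete coverage, since the gene has roughly 6,000 possible single-base substitutions and error-prone PCR samples them unevenly, but it does not undermine the assembly.

The reasonable conclusion is that the procedure reproducibly gave about 20,000 transformants per library, most probably carrying recombined HAA1 inserts, and that both are suitable to take into selection. Record that number as the transformant count, an approximate ceiling on diversity. A cut-vector-only transformation would quantify background, and sequencing around twenty unselected clones per library would estimate the insert frequency and mutation load, neither of which the counts measure.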